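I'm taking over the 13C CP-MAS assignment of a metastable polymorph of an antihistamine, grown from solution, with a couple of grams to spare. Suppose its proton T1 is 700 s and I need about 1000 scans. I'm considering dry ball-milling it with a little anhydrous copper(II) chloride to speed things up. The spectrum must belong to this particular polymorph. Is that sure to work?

No. It is worth trying, because without it I face about 15 minutes between scans and over ten days of acquisition. But the roughly thousandfold shortening it can give, with the polymorph preserved, is only thinly documented, in benzamide:nicotinamide. That solid is already in the form that grinding produces. Mine could convert, leaving me with a quick spectrum of the wrong polymorph. Nicotinamide can also bind copper through its pyridine nitrogen, which may help in a way that doesn't carry over.

I'll dry-mill one small portion with 1.6 mol% of the salt for 30 minutes at 30 Hz, and another with none, as the milling itself may be enough. Diffraction against the untouched drug comes first. Then I'll check for new NMR peaks, compare linewidths and measure T1, with long delays included.

If a portion keeps its form and resolution and relaxes quickly, I'll run it at 1.3 times T1, avoiding copper if possible. If both stay slow, I'll try another loading. If the form changes even with gentler milling, I'll book eleven days for untreated material.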